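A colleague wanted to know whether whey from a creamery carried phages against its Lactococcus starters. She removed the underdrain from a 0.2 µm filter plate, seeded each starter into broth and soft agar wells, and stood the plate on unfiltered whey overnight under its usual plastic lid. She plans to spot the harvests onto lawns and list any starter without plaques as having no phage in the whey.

Those negatives would be unreliable. Loosely covered wells lose liquid even while touching whey, which lowers broth titres and can abolish recovery from agar. She should repeat the run with adhesive PCR film pressed onto every rim, leaving no vents and sparing the membranes any pressure. Phages cross without evaporation pulling them in. Evidence on covers is limited to one phage-host pair, so she should also spike some whey with a known starter phage. Wells should hold their volume, and those with its host should far exceed the whey's titre.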